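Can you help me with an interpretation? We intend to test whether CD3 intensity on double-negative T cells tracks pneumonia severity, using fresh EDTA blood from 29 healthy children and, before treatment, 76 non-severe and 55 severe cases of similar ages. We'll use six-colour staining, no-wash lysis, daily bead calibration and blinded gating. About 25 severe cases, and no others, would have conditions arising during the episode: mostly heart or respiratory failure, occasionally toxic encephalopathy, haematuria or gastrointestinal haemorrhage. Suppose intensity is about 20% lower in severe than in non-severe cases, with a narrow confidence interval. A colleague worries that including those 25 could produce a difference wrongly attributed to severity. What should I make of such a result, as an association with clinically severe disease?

I first ask where those conditions come from. They arise during the episode, and organ failure is largely what makes pneumonia severe. They are therefore part of the severity being studied, unlike pre-existing diseases that might confound it. To explain the whole 20% fall in a mean, those 25 would need a drop of roughly 44%, and even that would be an association with the sickest cases.

Could handling produce it? EDTA chelates calcium, but CD3 staining tolerates that, and fresh blood limits storage changes. Antibody at saturation shouldn't be depleted by extra neutrophils, which lack CD3. The other five labels spill over, but compensation addresses that. Lysis buffer and any fixative can dim fluorescence, while skipping the wash leaves background, but both apply across groups and CD3 is bright. Tubes are shared in type, beads control drift, and sampling precedes treatment. I see nothing likely to cause a selective 20% loss.

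I also wonder about cell mixture, since double-negative subsets differ in CD3 brightness. That could explain the association without invalidating it.

I would accept the result as a real association between lower CD3 intensity on these cells and clinically severe pneumonia, complications included. I'd keep the 25 in the main analysis, examining them separately to see whether they concentrate the effect. It wouldn't establish causation or downregulation within individual cells.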